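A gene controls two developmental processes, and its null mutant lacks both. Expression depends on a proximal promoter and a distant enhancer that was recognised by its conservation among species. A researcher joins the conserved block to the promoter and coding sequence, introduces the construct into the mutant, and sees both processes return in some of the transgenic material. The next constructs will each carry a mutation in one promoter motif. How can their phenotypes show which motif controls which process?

Start with what produces a rescue score. A process returns when the transgene provides enough expression in the right cells at the right time. That expression depends jointly on the promoter, the enhancer core and any surrounding DNA that contributes. Each process has its own requirement.

Suppose a closely trimmed enhancer only just meets one requirement. Mutating a motif that contributes modestly can then abolish that process. With fuller enhancer support, the same mutation could leave enough expression for it to proceed. A motif's apparent necessity therefore depends on the starting construct, and seeing some rescue cannot validate that construct. The procedure follows from this.

1. Clone both the short enhancer and a version with several kilobases of native flanks. For Lotus NIN, use about 5 kb, comprising the 472-bp cytokinin-element core, roughly 2.4 kb upstream and 2.2 kb downstream.
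2. With the promoter intact, calculate rescue for each process as the number of independent transformants showing it divided by the number scored. Good rescue of one process can conceal poor rescue of another.
3. Build the mutations on the fragment closest to wild type for every process. This choice matters most.
4. Score organ formation separately from function. For nodules, subtract infected from total counts to obtain uninfected nodules, using fluorescent bacteria and confirming by sectioning.
5. Retest any mutation that abolishes several processes on a longer fragment. If a process returns, it can occur without that motif.
6. Where available, cross-check in a mutant defective in only the process you attribute to the motif.
7. Alter the endogenous site before claiming absolute necessity, since transgenes can overstate requirements.

Support for this approach is limited to one locus in hairy roots, and whether flanks supply binding sites or favourable spacing is unresolved. Let your own length comparison set the size elsewhere.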